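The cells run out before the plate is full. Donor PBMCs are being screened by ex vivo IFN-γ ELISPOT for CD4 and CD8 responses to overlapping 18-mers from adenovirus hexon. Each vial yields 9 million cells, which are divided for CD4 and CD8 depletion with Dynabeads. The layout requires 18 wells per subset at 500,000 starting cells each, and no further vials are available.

Paired depletions discard half of each subset. Treat the full vial with anti-CD8 beads only, and plate both fractions. Without extra accessory cells, the bead-coated CD8 cells perform about as well as CD4-depleted PBMCs. Stimulate them with 3.3 µg/ml of each peptide, because lower doses lose responses. Use the unbound fraction for CD4 wells at 0.33 µg/ml. Avoid CD4 capture and high-dose CD4 stimulation, as either may lower counts around threefold. Supporting data are sparse, so check against your old preparation and titrate peptide in positive donors.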